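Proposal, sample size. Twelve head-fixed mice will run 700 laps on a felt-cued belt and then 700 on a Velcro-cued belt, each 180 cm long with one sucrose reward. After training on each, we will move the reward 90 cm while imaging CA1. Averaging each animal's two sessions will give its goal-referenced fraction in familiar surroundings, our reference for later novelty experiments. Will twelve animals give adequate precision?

Review. Precision depends on whether the two sessions estimate the same quantity. They involve equal practice, but one always follows the other. When a first experience changes how the next is learned, the later measurement is no replicate, and adding subjects merely tightens the interval around a mixture.

Here the Velcro belt will stop being new but will always be the second environment. With tactile cues, CA1 can become mostly goal-referenced in a second environment and remain so after matched training. Your average would then overstate first-belt goal coding, and any later contrast with a new belt would mix novelty with order. Evidence for this persistence is thin, and labs differ for unknown reasons: in virtual reality, spatial coding can survive with only a modest rise in goal referencing. You need to check your own preparation.

Please counterbalance which belt comes first, and complete its baseline before any exposure to the other. Test the second belt both on first exposure and after 700 laps. A return toward baseline would support novelty, whereas a continuing bias would support history. Add controls retested on their first belt, since time and repeated reward moves could also contribute. Then base the sample size on these contrasts, with the mouse as the unit, and keep first and second belts separate throughout the analysis.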